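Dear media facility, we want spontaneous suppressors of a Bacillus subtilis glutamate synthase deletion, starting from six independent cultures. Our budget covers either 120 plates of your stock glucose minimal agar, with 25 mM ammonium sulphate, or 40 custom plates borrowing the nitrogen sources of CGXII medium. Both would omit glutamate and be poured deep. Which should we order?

The stock order stakes everything on one concentration, chosen for cells with their normal machinery. A dose ample for one responder can leave a less sensitive one looking incapable. Neurobiologists meet this when stripes of a guidance protein repel one kind of neuron, while another seems indifferent until given fivefold more.

Your less sensitive responder is a mutant assimilating ammonium through aspartase working in reverse. That route's inefficiency is probably why stock plates stay bare, and you would mistake an accessible bypass for an impossibly rare one.

Order the custom plates, because finding these suppressors depends on substrate supply. We'll use 134 mM ammonium sulphate and 74 mM urea, and include a few stock plates for comparison. Spread about 10⁷ washed cells on each, and keep them at 37°C for at least eight days.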